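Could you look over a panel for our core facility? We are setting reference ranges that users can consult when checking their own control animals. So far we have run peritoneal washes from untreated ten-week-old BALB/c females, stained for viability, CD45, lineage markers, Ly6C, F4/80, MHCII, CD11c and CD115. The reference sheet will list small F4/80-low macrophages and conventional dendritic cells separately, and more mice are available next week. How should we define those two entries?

Add intracellular RELMα next week. Among resting F4/80-low MHCII+ cells, those carrying both CD115 and CD11c include monocyte-derived macrophages and apparent dendritic cells. Calling everything CD115+ a macrophage would set one range too high and the other too low, and neither CD64 nor CD206 fully separates them.

Surface-stain cold, fix, permeabilize and stain RELMα, setting its cutoff with a fluorescence-minus-one control. In each mouse, add RELMα+ double-positives to the CD115+ CD11c− macrophages, and RELMα− double-positives to the CD115− CD11c+ dendritic cells. Supporting evidence is limited, so confirm that CD115− dendritic cells stay negative.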